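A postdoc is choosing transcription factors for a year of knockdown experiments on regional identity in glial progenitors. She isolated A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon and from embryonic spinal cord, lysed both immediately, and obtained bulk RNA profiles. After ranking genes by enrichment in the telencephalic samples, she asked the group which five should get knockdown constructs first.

She should hold the order, because the ranking probably favors neuronal genes. These markers isolate glial progenitors from spinal cord, but in dorsal telencephalon only about one selected cell in five is non-neuronal. The others are postmitotic neurons with the same surface labels, which a more stringent sort would also collect. Her top factors might not be expressed in progenitors at all.

The shortlist needs new samples. She should check fresh aliquots for βIII-tubulin, then maintain the sorted cells on fibronectin/laminin in serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF. Over roughly seven days and two passages, neurons die or are discarded with the unattached cells. She should harvest when a sister well shows no βIII-tubulin staining among 300 cells.

For this comparison, the spinal cord cells need the same schedule, or region will be confounded with culture. She can then rank the genes again. Because expansion may alter expression, including regional differences, she should confirm in tissue sections that her five choices are expressed in progenitors before buying constructs.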